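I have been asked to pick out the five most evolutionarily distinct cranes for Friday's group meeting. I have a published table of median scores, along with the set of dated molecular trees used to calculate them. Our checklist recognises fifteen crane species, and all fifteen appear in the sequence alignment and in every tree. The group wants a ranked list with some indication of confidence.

Matching the checklist to the trees' tips comes first, and all fifteen species are there with sequence data. I would worry if absent species had been assigned scores from their relatives, because such values can run high or low depending on the rule. Reports on that are mixed, and I would have to check by recalculating on completed trees. Here nothing was imputed, so the scores are directly comparable. I will sort the published medians, take the top five, and report how often each crane reaches the top five across the supplied trees.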